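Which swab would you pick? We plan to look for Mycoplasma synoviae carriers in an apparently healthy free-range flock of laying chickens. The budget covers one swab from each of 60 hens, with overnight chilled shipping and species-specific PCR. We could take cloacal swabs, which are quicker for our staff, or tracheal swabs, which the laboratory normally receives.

Best answer: With one sample per symptomless bird, everything depends on the customary site being where the organism lives. Custom misleads when it is carried over to a host whose microbes occupy different tissues, because carriers then test negative. Apparently healthy wild geese are such a case: their Mycoplasma carriers are found by cloacal swabbing, and throat swabs miss most.

That failure requires a mismatch between site and organism, and you have none. You are seeking M. synoviae in chickens, where it inhabits the airways and tracheal swabs detect it several times as often as cloacal ones.

Take the tracheal swabs. Have a trained handler open the beak, pass a fine sterile swab gently through the glottis and rotate it briefly. Ship the swabs chilled as planned and report positives over hens tested.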